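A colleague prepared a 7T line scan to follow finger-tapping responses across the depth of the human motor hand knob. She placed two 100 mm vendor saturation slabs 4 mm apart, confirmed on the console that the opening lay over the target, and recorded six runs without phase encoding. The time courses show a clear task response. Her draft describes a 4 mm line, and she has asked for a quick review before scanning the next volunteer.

Her line is probably much wider, because thick slabs leave signal well inside their displayed edges. Some systems give roughly 7–9 mm at her setting, and others need overlap to match that. She should measure the width on phase-encoded images with functional timing, starting at +4 mm and reducing the gap, into overlap only while enough centre signal survives. Squeezing standard slabs to a true 4 mm would sacrifice much of that signal. For this small target, she should use custom pulses, with two thin, sharp inner bands and two thick outer bands.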